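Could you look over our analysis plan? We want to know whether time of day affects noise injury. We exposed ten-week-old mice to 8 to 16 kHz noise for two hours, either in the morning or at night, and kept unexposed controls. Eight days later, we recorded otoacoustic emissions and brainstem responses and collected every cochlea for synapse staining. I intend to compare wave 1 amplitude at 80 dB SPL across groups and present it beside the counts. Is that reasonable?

Reading wave 1 at 80 dB SPL is the standard choice, and its weakness appears when you predict broad synapse loss in old mice or mice aged long after noise. In those animals, 60 dB SPL gives better estimates, and using only 80 undersells the brainstem response.

Your mice were young and tested eight days after exposure. Damage at that stage is typically confined to part of the cochlea, where lowering the level does not improve prediction. Go ahead with 80 as planned.

Have someone blind to group measure wave 1 from its peak to the following trough, at frequencies inside and outside the expected lesion. Model amplitude using group, frequency and their interaction, with a random intercept for each mouse. Report the morning versus night contrast with a confidence interval. Show the emissions too, because outer hair cell injury can also shrink the wave.

Then analyze the counts at the corresponding cochlear places in the same way. Your staining will establish how many synapses were lost, and wave 1 will describe the accompanying change in nerve response.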